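A nearly unchanged blot of whole neurons might suggest that removing an inhibitor leaves its target kinases unaffected. In fact, these enzymes can become more active near the cell membrane, while unaffected copies elsewhere probably drown out the increase.

Similarly, the average spectrum of antibiotic-treated bacteria can suggest resistance when many cells are responding. Some shift one way, some the opposite way, and others stay put. In the bacteria, and probably in the neurons, pooling unlike parts makes a strong response look weak.

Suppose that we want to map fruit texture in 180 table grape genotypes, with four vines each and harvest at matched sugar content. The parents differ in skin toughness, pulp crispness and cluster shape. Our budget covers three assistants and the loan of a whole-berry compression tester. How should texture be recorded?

Squeezing a whole grape also pools parts, so their differences may shrink or cancel.

| Role | Neurons | Bacteria | Grapes |
|---|---|---|---|
| Pooled value | Whole-cell blot | Mean spectrum | Compression |
| Real change | Membrane kinase | Cells shifting up | Firmer pulp |
| Possible mask | Other kinase | Cells shifting down | Unchanged or weaker skin |

We might therefore miss real texture loci. This needs checking in grapes, and even in strawberry, where compression can underperform, blending is only a proposed explanation.

In strawberry, trained assessors' separate skin and flesh scores can capture much more genetic signal than the instrument. Borrow that approach by training the assistants together on two nine-point scales. Take compression readings first, score the same day, and adjust each trait for date and assessor. Compare heritability and held-out prediction, and retain both scores as primary unless compression does at least as well.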